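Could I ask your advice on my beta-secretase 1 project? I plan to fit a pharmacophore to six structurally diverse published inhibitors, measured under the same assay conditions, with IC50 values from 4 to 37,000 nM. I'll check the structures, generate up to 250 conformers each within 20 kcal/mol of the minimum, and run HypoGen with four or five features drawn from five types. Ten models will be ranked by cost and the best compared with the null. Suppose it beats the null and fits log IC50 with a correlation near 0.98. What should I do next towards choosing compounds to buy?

Let's trace where that 0.98 comes from. We start with six potencies spanning about four log units. We expand the structures into as many as 1,500 conformers, some too strained to be plausible bound shapes. HypoGen then searches feature types, positions and weights, letting each molecule use its best-fitting conformer. We keep the winner and discard all the failures, leaving no compound aside for testing.

Could chance do as well? With six points, one random predictor reaches 0.98 roughly once in 3,000 tries, and we search thousands of arrangements and then optimise them. Merely having weaker compounds miss more features can build the whole potency ladder. Beating the null offers little protection, because that model gives every compound the same activity. Chance fitting is therefore quite likely, and the correlation cannot tell us whether we've captured BACE1 binding.

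We shouldn't buy from this model yet. We should rebuild with roughly 20 or more comparably assayed inhibitors spread across the potency range, and reserve a separate test set containing actives and inactives. Then we rerun the entire search on shuffled potencies, perhaps 99 times, and check the features against BACE1 inhibitor crystal structures, especially contacts with the catalytic aspartates. If the model beats the shuffles and ranks the unseen compounds well, we can screen catalogues and buy a small, diverse batch to assay.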